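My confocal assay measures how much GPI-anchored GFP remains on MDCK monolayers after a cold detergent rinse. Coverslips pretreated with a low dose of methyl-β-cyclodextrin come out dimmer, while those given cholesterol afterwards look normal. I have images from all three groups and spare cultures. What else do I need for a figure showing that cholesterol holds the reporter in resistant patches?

You need to show which lipids left. Low-dose cyclodextrin can make proteins detergent-soluble while phosphatidylcholine and sphingolipid proportions decline and overall cholesterol seems untouched. Cholesterol can rescue even then, so recovered fluorescence plus a cholesterol reading cannot settle this. Experience varies across labs, so test your monolayers. Quantify all three classes per milligram of protein in detergent-free membranes from each group, taking 1 − treated/vehicle as the loss. Unless cholesterol alone drops and returns to baseline, label the effect cyclodextrin-sensitive and reversed by cholesterol loading.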